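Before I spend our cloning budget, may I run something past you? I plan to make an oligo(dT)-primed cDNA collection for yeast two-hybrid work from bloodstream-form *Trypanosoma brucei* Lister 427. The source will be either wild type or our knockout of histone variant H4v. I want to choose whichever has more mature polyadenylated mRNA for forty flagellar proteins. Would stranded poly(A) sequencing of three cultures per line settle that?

Yes, it would. You would need rRNA-depleted libraries alongside these if you were comparing antisense RNA, because in bloodstream-form Lister 427, H4v loss nearly doubles antisense across transcription units and poly(A) libraries miss the rise. Your choice rests entirely on mature polyadenylated messages, so selection samples exactly the material you intend to clone.

Make the six poly(A) libraries, count sense reads per gene, and normalize across the whole gene set. Then compare your forty genes and clone from the line that represents them better, taking wild type if they tie.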